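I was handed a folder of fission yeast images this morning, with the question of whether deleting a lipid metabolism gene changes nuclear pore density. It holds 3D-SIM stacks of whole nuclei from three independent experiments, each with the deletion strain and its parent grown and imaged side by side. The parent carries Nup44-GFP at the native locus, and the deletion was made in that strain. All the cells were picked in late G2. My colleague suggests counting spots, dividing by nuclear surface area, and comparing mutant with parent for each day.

Is there any reason these counts would be on different scales? That happens when strains carry different tagged nucleoporins. Each marker gives its own reproducible count, even if two are equally bright or belong to one subcomplex, so a change of tag can look like a phenotype. I would then need a wild-type baseline for each tag.

Here, both strains carry the same Nup44-GFP allele, and the parent was imaged every time. There is no change of marker to account for, and the cell cycle stages already match. My colleague's comparison is right, and I need no additional strains or imaging.

I will detect spots with one set of parameters, checked by eye, and fit a convex hull to each nucleus. Count divided by hull area gives the density. I will then divide each mutant density by the parent's mean for that day and show the average ratio from each of the three experiments. The report will give the size and consistency of any difference, with Nup44-GFP named in the legend.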